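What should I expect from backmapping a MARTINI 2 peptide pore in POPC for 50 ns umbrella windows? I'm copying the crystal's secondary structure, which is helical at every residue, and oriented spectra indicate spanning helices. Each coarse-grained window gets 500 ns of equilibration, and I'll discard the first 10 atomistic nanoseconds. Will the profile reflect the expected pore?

Best answer: Backmapping strain is the usual worry, but your discarded 10 ns allows for that. Copying an input unchanged into every run is more interesting, since repeats can't expose its influence. Plankton feeding predictions, for instance, can depend on the one RNA database chosen, probably through its gaps.

In pore simulations, a copied kink can trap U-shaped peptides and add tens of kJ/mol unnoticed. Labs differ on this, so check for it with kinked structures. However, it needs a break in the helical restraints, and your assignment has none.

Copy it as planned. Expect helices that can span the pore, with the profile flattening where they begin lining it, and run the ordinary three replicas and bare membrane control to get the size.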